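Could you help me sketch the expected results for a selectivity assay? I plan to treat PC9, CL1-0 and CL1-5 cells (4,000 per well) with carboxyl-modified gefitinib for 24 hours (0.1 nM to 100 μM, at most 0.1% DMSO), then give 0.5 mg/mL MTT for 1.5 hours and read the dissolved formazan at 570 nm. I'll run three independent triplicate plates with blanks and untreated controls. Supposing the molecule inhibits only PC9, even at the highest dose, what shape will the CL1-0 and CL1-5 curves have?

The MTT signal reflects how many cells are present and how actively each reduces the dye. If the compound leaves CL1-0 and CL1-5 uninhibited, their treated wells should make as much formazan as their controls. The two lines may give different raw absorbances, but that disappears when you subtract the blanks and normalise each to its own control.

The solvent could in principle produce a false decline, since your controls are untreated. However, 0.1% DMSO for 24 hours is well tolerated by most carcinoma lines, and appreciable toxicity usually needs several times that concentration. I would expect a shift of roughly a few percent at most, too little to resemble a dose response. Matching DMSO across all wells would remove even that.

Precipitation at 100 μM could also add some absorbance or limit the dissolved dose. Removing the medium and dissolving the formazan should eliminate most of the scatter, and a gefitinib-type structure should not absorb appreciably at 570 nm. A glance at the top-dose wells under the microscope is enough to check for crystals.

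Sketch both CL1-0 and CL1-5 as essentially flat, overlapping lines near 100% viability across the logarithmic axis from 0.1 nM to 100 μM, with scatter of roughly 5 to 10% and no consistent downward trend. They will have no inflection or lower plateau, so report their IC50 as not reached (above 100 μM) without forcing a sigmoid fit. Only PC9 should fall with dose, and it may level off well above zero because 24 hours is a short exposure.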